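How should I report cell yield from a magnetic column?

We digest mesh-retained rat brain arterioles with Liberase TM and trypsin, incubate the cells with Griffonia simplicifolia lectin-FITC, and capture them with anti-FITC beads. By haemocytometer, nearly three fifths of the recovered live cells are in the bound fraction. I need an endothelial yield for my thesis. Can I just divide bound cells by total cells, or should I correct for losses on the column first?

The usual calculation treats everything captured by this lectin as endothelium, following mouse brain practice, but here that probably counts the wrong cell type. In rat brain arterioles digested with your enzymes, the lectin attaches to vascular smooth muscle, while CD31-positive endothelium stays unlabelled. Your bound fraction is therefore presumptive smooth muscle, and you should look for endothelium in the flow-through. Correcting for losses will not fix that.

The evidence is limited and not all labs agree, so test your own material. Stain some unseparated suspension with lectin-FITC, anti-CD31-PE and anti-CD11b in a third colour. Lectin and CD31 should mark different cells. If many carry both, lectin capture alone cannot define your population.

For the endothelial percentage, divide live CD31-positive single cells by all live single cells and multiply by 100. If you also want the muscle, first remove cells labelled with PE antibodies against CD31 and CD11b using anti-PE beads, then do your anti-FITC capture. Verify by quantitative RT-PCR that Acta2 and Myh11 are enriched over whole cortex and the PE-positive fraction.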